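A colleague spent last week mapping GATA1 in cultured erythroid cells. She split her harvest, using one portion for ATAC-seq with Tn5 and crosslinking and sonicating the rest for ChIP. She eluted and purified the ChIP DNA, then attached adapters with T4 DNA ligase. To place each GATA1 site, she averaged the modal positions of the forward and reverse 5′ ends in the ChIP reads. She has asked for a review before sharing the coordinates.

The Tn5 went only into the ATAC-seq portion, so the ChIP reads still begin at sonication breakpoints. Had she tagmented the ChIP material on the beads, ends from both strands could have landed on both sides of each site, and longer inserts could have blurred the positions further. Ligation would then have been the remedy. She already used it, which preserves the forward-left, reverse-right pattern that her calculation needs. Her midpoint method is appropriate, and she can share the coordinates with the usual uncertainty estimated from replicate agreement.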